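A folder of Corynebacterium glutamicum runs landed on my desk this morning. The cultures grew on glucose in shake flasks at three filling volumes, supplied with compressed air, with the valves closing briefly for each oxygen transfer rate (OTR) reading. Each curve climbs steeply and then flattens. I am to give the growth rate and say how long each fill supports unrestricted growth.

Can I take the start of each plateau as the end of unrestricted growth? That goes wrong with feeds of a few percent oxygen, where the curve can round off for hours, probably in part because headspace oxygen falls appreciably. These flasks had air, at about 21% oxygen. A brief closure should remove very little of that supply, so I will use the normal corner reading.

First I will plot ln(OTR) against time for each flask, drop the lag, and fit the straight portion. Its slope gives the growth rate, which should agree across fills. Next I will average each plateau and find where the fitted exponential meets it. That intersection is the time to report for that fill.

Finally, I will check that larger fills flatten earlier and lower, as they should when oxygen transfer sets the ceiling. If they do, I can send the growth rate and the three times without any further correction.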